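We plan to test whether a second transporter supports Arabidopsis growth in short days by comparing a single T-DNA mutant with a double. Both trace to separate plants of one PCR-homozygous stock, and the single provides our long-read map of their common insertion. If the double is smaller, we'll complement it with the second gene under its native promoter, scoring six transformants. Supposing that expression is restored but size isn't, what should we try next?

Before redesigning the construct, notice that you would have detailed knowledge of one lineage and only a pedigree for the other. Descendants of a common source can pass the same identity test while carrying different things that it never examines. Repairing the known difference then leaves the unknown one in place.

Your transgene replaces the second transporter, but does nothing to the chromosome around the first insertion. If something there stunts the double, even a perfect construct will fail, and you could lose months swapping promoters to rescue a defect assigned to the wrong gene.

So examine the double directly. Relatives sharing a T-DNA can differ by a large rearrangement immediately next to it, probably inherited from a structurally mixed stock. This rests on thin evidence, but the single's map cannot rule it out, and neither can matching bands or normal long-day growth.

Get long reads from the double's experimental seed batch, assemble the shared locus, and look for raised depth over several hundred kilobases in each direction. Meanwhile, grow the parental stock in short days and score plants individually, since distinct size classes would suggest hidden variation. If a variant turns up, screen both lines and the stock by breakpoint PCR, and see whether smallness follows it in a cross. Then remake the double using an independent allele of the shared gene.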